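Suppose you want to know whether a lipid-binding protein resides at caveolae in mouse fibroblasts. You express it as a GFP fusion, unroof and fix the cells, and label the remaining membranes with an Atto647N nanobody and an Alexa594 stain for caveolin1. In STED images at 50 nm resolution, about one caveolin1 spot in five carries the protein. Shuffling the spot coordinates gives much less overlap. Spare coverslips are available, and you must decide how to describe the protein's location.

Stain the spare coverslips for the candidate, caveolin1, and clathrin together before deciding. Caveolae often adjoin clathrin-coated structures, so protein on a clathrin rim can blur into the caveola beside it. Both a rim protein and a true partner of some caveolae can overlap a fifth of the spots. Both also beat shuffling, which destroys the natural adjacency.

Detect clathrin heavy chain with Alexa488, depleted at 592 nm. Score each caveola as occupied if candidate signal exceeds background within 75 nm of its center, and score clathrin structures with their rims. Then calculate occupancy separately for caveolae near and far from clathrin, dividing them at 100–150 nm from the clathrin edge. This split has not been validated, so try several cutoffs.

In parallel samples, use cavin1 as a positive reference and dynamin2 as a clathrin-associated reference. Call the protein caveolar if its signal follows caveolae, persists in the far group, and exceeds both chance and dynamin2. Overlap confined to the near group remains unproven and calls for correlative platinum replica electron microscopy.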